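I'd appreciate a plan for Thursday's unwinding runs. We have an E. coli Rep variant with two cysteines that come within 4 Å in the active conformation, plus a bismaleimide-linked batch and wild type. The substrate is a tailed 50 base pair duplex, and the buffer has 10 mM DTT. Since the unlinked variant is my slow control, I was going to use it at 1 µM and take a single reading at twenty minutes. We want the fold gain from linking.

Your slow control will probably be fast. Those neighboring cysteines can lock Rep through a disulfide despite 10 mM DTT, so try 10–500 nM and sample within the first minute.

To obtain an unlocked baseline, titrate fresh DTT from 0 to 150 mM against all three proteins. The chemical link survives, so look for activity falling only in the unlinked variant. Compare samples at the lowest concentration where the unlinked-to-linked ratio stops falling, maintaining it throughout unwinding. Unlocking may require above 50 mM, though the evidence is thin and your own curve should set the value.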